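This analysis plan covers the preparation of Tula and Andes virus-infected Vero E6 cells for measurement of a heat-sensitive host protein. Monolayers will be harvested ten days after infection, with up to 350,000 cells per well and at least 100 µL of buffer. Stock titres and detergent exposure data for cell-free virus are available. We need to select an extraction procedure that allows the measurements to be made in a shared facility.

The conventional approach is to choose a strong denaturant and confirm that it kills free virus. Neither consideration predicts inactivation of infected cells. Hantavirus monolayers can remain infectious after half an hour in unheated 1% SDS, so that treatment is expected to fail here.

**Candidate.** We will evaluate 0.5% NP-40 for 30 minutes at room temperature. Triton X-100 will not be substituted, because it can leave infectious virus. Our target protein rules out heating, which would otherwise be added and validated separately.

**Test material.** The decision will rest on infected monolayers. For each virus, at least three replicate wells containing 350,000 cells will receive 100 µL of the complete buffer, representing our least favourable working conditions.

**Reagent removal and controls.** Lysates will undergo two rounds of dilution and 100-kDa ultrafiltration. Infected wells treated with saline will follow the same route to show that virus survives processing. Because micelles may remain above the filter, processed uninfected lysate will receive a small virus spike to show that survivors could grow. A negative result in either control invalidates the run.

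**Detection.** Retained material will be cultured on fresh cells for nine days and then passaged. Supernatants from each round will be tested by immunostained plaque assay, since hantaviruses produce little visible damage.

**Decision.** A single positive treated replicate will reject the procedure. Outgrowth titres will not be converted into percentages killed, because survivors multiply. For directly titrated cell-free samples only, negatives will be reported as a log reduction of at least log10(control titre / detection limit). We will compare these ranges before describing either virus as more susceptible.

**Scope.** The expectation that NP-40 will succeed is less secure than the expectation that SDS will fail. A pass will mean that no virus was detected under these exact conditions. Samples will reach the shared facility only after that pass and biosafety approval.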